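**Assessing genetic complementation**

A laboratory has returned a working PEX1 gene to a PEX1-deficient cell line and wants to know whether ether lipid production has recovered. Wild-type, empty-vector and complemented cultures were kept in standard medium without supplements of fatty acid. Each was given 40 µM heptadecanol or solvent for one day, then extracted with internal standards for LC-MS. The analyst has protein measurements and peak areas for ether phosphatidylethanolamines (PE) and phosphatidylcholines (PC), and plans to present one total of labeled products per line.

Begin by checking what the cultures were fed, because this decides whether a total is a fair summary. Extra palmitate can make the two head groups disagree. It depresses ether PC labeling in normal cells, and it brings back ether PE, but not ether PC, in mutants lacking peroxisomal beta-oxidation. A total then understates the mutant's fold recovery and lowers the wild-type reference, so PE(O-39:7) has to be assessed by itself. Here the intervention is a gene, and no fatty acid was added. Both classes report the synthesis defect, and the planned total will serve.

First select the products. The main ones are O-37:4, O-37:5, O-39:6 and O-39:7. Use species that are abundant and accumulate with labeling time, and keep the same set for every line. Odd-chain diacyl lipids do not belong in this set, since cells make them without peroxisomes.

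Next, normalize each product to its class standard, either PE(14:0/14:0) or PC(14:0/14:0):

Abundance = (product area / standard area) × standard amount / mg protein.

Take away the abundance found in the same line's solvent control, and add the resulting differences. The total is an index in arbitrary units, since equal amounts of different species give unequal signals.

Finally, compare the three lines. The empty-vector cells should incorporate almost nothing. A reproducible rise above that level shows complementation, and the wild-type value indicates how complete it is. The conclusion concerns net incorporation of a supplied alcohol and does not extend to the cells' ability to make fatty alcohols themselves.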